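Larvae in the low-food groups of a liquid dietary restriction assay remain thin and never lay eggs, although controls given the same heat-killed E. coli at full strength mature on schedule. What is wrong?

Most likely the restriction starts too early, and the larvae are arresting as dauers. Heat-killed E. coli can leave little margin for growth, probably because heating destroys nutrients that larvae need. Even halving the ration may stall them, although live bacteria can be diluted much further. Your controls show only that full strength meets the minimum.

Raise all the animals together on full-strength food until the first day of adulthood, wash three times to remove carried-over bacteria, and then divide them among the dilutions. If you use FUdR, add it at late L4 to every group, and leave it out of any wells used to check fertility.

The low doses may also starve adults, since dead bacteria cannot regrow. Pilot a twofold series on adults, from full strength down to about one thirty-second. Restricted adults should be slimmer and lay fewer eggs, but stay active and live longer. Early deaths or widespread internal hatching mean you have gone too low.

Finally, the worms may be exhausting an adequate starting ration. Keep numbers equal, around ten per 150 µL well, and follow the OD600 after mixing against wells without worms. If it falls substantially between feeds, use fewer animals or replace the food every day or two. Gentle shaking helps keep the supply even.

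For a quick diagnosis, put some stalled larvae in 1% SDS for 30 minutes, which dauers survive and other larvae do not. The diluted food could be enough to explain dauers, though crowding also promotes them. Give another sample full-strength food, and expect growth within a day or two if underfeeding is the cause. Even if they recover, start a fresh cohort, because larval starvation can alter adult physiology.

If you need restriction during development, first test each food batch on L1s at, say, 100, 75, 50 and 25 percent, since the threshold may vary with preparation. Use only rations at which nearly all mature, as the few that escape arrest are a biased sample, and time each group from its own final molt. Should no dose work reliably, try antibiotic-arrested bacteria, which are generally more nourishing.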